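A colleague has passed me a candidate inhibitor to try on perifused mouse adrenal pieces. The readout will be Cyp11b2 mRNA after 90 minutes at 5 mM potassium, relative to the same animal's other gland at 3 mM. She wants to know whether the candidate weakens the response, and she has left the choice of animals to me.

The habitual choice is males, to avoid the estrous cycle, but their fragments may show no induction under these conditions, making even a good inhibitor look useless. Female fragments roughly double the transcript, so I will use females. I will also keep the customary night on potassium-deficient food, although its contribution is unknown. Because the sex difference rests on little evidence, I will check my own preparation with vehicle first. The stimulated gland's normalized Ct should fall by about one cycle before I try to block anything.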